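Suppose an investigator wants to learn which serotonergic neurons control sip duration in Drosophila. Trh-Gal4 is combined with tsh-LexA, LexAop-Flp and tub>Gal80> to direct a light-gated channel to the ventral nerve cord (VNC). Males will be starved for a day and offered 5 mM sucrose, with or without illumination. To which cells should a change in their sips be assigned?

Activating this intersection lengthens sips in starved flies, but its expression extends beyond the cord. A few lateral subesophageal (SEL) and posterior lateral protocerebral (PLP) brain neurons remain labeled, and the SEL cells resemble sugar-responsive neurons in position. A conclusion naming only the VNC therefore risks giving it credit for a brain effect. Image the tagged channel in both brain and cord of the behavioral genotype to see which groups carry it. Until those groups have been tested separately, assign the longer sips to the combined VNC, SEL and PLP population.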